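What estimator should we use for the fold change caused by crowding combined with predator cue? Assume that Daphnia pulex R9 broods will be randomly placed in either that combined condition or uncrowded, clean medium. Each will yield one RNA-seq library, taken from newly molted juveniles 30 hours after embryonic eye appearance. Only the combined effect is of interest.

A brood's log expression arises as baseline plus treatment effect plus noise. If broods also belong to two hidden classes, subtracting treatment means gives:

expected difference = effect + (class gap × difference in class proportions).

R9 has such classes at about 42 hours, late in its first juvenile instar, with a gap larger than the predator-cue response. At 30 hours it lacks them, so the last term drops out. The ordinary contrast therefore estimates the effect. Fit `~ treatment` to every brood's counts and take its coefficient as the log fold change.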